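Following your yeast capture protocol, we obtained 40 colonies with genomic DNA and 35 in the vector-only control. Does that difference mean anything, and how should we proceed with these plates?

No, 40 versus 35 is well within counting noise. Most colonies are probably empty vector, but a few could be real captures, so screen them before repeating anything.

Patch all 40 onto selective medium, along with two control colonies, and grow for two days at 30 °C. Extract DNA from pools of five using Zymolyase or lithium acetate/SDS, then amplify 300 to 500 bp from inside the target. Include source DNA, water and a backbone PCR as controls. Resolve positive pools, check both junctions, and recover plasmids in E. coli for sequencing.

If all are negative with working controls, address these in order:

- Uncut or rejoined vector is the likeliest background. Redigest and gel-purify it. If yours uses URA3 counter-selection, also check that the uncut vector makes yeast sensitive to your 5-FOA plates. If it has long arms without counter-selection and background persists, put a pADH1-URA3 cassette between the arms and linearize between promoter and gene. Rejoining then restores URA3 and kills the cell on 5-FOA, while capture removes the cassette.
- Intact target may be scarce. Use 1 to 3 µg of gently prepared genomic DNA, cut close to the homology arms and nowhere inside the target.
- Transformation may be inefficient. Include 10 ng of circular yeast plasmid, which should give hundreds of colonies or more from good spheroplasts.

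Captures are often only a few percent of colonies, so aim to screen 100 to 200 next time. If that also fails, release the target with Cas9 or assemble it from overlapping PCR fragments.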